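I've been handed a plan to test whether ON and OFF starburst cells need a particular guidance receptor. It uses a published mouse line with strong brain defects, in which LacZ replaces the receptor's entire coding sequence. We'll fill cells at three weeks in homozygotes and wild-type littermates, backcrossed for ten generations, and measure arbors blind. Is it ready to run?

Most people would ask about genetic background, but well-backcrossed littermates cover that. What catches my eye is a disabled system serving as zero, since leftover activity can have large effects. Mouse kidney phosphatase, for instance, can withstand both heat and inhibitor and pass for reporter signal.

The Sema6a LacZ trap raises the same concern. It spares OFF cells that a deletion affects, probably because splicing skips the cassette. With such an allele, I'd want a verified germline deletion, and wouldn't let a negative stain explain the sparing.

But that escape needs coding exons to splice into, and this line has none. Despite the shared LacZ label, it is already a germline deletion, and can make no receptor. I'll run the plan as written, and compare each cell type with its littermate controls.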